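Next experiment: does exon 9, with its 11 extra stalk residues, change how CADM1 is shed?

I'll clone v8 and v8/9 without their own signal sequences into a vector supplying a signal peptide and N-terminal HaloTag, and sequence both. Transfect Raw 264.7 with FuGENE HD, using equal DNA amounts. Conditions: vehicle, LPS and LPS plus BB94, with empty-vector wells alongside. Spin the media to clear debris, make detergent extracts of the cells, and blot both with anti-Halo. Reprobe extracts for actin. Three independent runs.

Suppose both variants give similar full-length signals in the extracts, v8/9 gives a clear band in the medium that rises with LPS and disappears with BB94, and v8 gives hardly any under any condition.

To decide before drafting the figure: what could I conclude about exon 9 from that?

Let's draw the protein with Halo outside the cell, followed by the Ig domains, the stalk and the membrane anchor. A cut in the stalk releases the tag into the medium. Both variants carry the same tag and signal peptide, far from exon 9, so detection should be comparable, and the similar extract signals argue against poor v8 expression.

Could the medium band come from dying cells or vesicles that survive the spin? That would have to affect v8/9 selectively and disappear with a metalloprotease inhibitor, which is unlikely. Such material would also run at full length, whereas a shed ectodomain should be somewhat smaller.

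Could v8 simply fail to reach the surface? Whole-cell extracts don't exclude that, but we would need almost complete retention to explain almost no release. For a natural isoform with the same signal peptide, transmembrane segment and tail, that is unlikely. Labelling with a cell-impermeant Halo ligand would confirm it if we wanted to claim equal surface exposure.

So we can conclude that including exon 9 makes CADM1 susceptible to LPS-stimulated, metalloprotease-dependent shedding in Raw 264.7 cells, while v8 is largely resistant under the same conditions. We can draft the figure on that basis, showing media above extracts and actin. BB94 is broad-spectrum, so we shouldn't name a particular protease, and the comparison leaves open whether those 11 residues supply the cleavage site or make the stalk more accessible.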